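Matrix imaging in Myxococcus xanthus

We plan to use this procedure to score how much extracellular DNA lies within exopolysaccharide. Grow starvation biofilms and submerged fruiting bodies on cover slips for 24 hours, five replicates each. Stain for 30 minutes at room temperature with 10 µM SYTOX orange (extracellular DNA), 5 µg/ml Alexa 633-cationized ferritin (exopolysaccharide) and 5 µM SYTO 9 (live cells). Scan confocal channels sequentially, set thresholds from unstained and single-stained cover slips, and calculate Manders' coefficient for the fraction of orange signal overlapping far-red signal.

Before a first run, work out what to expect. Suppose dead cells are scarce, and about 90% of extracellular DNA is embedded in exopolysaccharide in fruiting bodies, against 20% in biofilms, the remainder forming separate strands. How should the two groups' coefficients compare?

My first thought is that the coefficients should track the supposed fractions, about 0.9 and 0.2, but that requires the far-red stain to mark exopolysaccharide and leave bare DNA alone. So I need to ask what cationized ferritin actually binds. It has no sugar-specific recognition site as a lectin does. It is a protein given a strong positive charge, and it sticks to negatively charged material generally. DNA, with a phosphate on every nucleotide, is an excellent target.

Would that binding be large enough to matter? In the biofilms, 80% of the DNA lies in separate strands, fully exposed to the probe for 30 minutes. Manders' coefficient only asks whether far-red signal is above threshold where the orange is, so even a modest coating counts as full overlap. If just half that free DNA passed threshold, the biofilm value would rise from 0.2 to 0.6, and I would expect most of it to pass. Fruiting bodies have only 10% left to gain, and limited penetration of bulky ferritin could even lower their score.

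I wonder whether the controls would warn me, but I don't think they would. Unstained and single-stained cover slips reveal autofluorescence and bleed-through, whereas this is real far-red dye sitting on the DNA. Sequential scanning cannot remove it either.

I therefore expect high coefficients in both groups, roughly 0.8 or above where staining penetrates, with the true difference largely or entirely lost. That would wrongly suggest that biofilm DNA is also mostly embedded. Before the first run, I would replace the ferritin with a carbohydrate-binding probe such as Alexa 633 wheat germ agglutinin, and check that it leaves purified DNA strands and the matrix of an exopolysaccharide-deficient mutant dark under the same conditions. With that validated, the coefficients should separate toward 0.9 and 0.2.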